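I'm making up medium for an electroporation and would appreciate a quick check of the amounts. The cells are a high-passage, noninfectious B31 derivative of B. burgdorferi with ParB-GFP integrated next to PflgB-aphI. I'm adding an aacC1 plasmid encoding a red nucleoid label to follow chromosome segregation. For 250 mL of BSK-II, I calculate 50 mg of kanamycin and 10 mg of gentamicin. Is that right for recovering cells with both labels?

Keep the kanamycin, but use at least 20 mg of gentamicin, giving 80 µg/mL. Your recipe gives the customary 40, which may let the ParB-GFP parent grow: PflgB-aphI can increase the concentration needed for inhibition about fourfold from the usual 20 µg/mL.

Before electroporating, test that exact parent across twofold dilutions from 10 to 640 µg/mL, with unmarked and aacC1 controls. Choose a dose that leaves parent wells red and without motile cells while aacC1 cells thrive. Twice the parent's minimum inhibitory concentration is a reasonable but untested margin, so run a no-DNA control throughout selection.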